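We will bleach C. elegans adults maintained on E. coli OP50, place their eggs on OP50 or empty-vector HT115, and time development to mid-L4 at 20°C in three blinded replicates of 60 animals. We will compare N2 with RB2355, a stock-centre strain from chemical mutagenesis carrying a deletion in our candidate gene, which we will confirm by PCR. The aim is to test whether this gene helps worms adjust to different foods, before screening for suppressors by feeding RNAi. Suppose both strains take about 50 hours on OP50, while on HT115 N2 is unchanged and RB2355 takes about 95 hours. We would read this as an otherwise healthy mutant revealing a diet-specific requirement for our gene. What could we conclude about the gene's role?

A 45-hour delay is far beyond scoring error, and blinding and replication should make it secure. Could bleaching have hurt the mutant eggs? The same treatment precedes normal growth on OP50, so general damage would not explain it. Both strains have OP50-fed mothers and meet the same HT115 plates, and N2 is unaffected, so the food is adequate for a normal worm. I would believe that strain and diet interact.

But what separates the strains? I want it to be the deletion, yet chemical mutagenesis typically leaves hundreds of other variants, and no outcrossing is mentioned. PCR will confirm that the deletion is present while telling me nothing about those.

Does normal growth on OP50 argue for a clean background? It only excludes mutations that slow growth on OP50. Stocks are routinely recovered and maintained on that food, so a mutation harmful only on HT115 could persist unnoticed. It would give exactly these numbers, in every replicate. The mutant's apparent health therefore cannot tell me which lesion is responsible.

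That matters for the screen, since I could spend months finding real suppressors of the wrong mutation. Outcrossing would help, but tightly linked variants would tend to travel with the deletion. Recreating the deletion in N2 by CRISPR would separate it from that whole background. If the new strain is also slow only on HT115, the gene is strongly implicated. If it grows normally, the deletion is insufficient, and something else in RB2355 causes or contributes to the delay.

So I could conclude that RB2355 has a diet-dependent developmental delay, but I could not yet assign the gene a role. I would make the independent deletion, time it beside N2 and RB2355 on both foods, and start the screen only if it reproduces the delay.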